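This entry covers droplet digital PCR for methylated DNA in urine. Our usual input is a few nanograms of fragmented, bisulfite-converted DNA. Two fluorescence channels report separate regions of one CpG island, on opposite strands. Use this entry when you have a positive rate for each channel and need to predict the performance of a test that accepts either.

1. Calculate U = a + b − ab from the two rates. Droplets cannot supply missing templates, and the channels sample different scarce molecules, so they often detect different patients.
2. Forecast M + 0.7(U − M), where M is the higher rate. Shared shedding warrants a modest discount, whereas quoting M alone discards the whole gain.
3. Repeat for controls, because either channel can add false positives.
4. Compare the forecast with paired calls on real urine, because 0.7 is a tentative value that may differ on this instrument.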